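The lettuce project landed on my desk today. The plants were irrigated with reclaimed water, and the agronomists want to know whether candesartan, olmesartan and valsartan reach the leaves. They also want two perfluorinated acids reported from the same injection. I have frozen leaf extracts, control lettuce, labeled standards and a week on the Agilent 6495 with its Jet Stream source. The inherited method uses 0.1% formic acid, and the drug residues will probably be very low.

My biggest opportunity is the mobile phase. Sartans respond best as [M+H]+, which explains why someone chose acid, yet 1 mM ammonium fluoride can lift most of them roughly tenfold on this source. If I budgeted for merely twice the signal, I might skip the change and spend the week concentrating leaf extract, interferences included.

First, I will make up the fluoride eluent, keeping it and its waste apart from acids, and look at all five compounds in both polarities.

Next comes a mixed standard at 5 ng/mL, injected at 2 µL. I will verify that this remains linear, because a saturated peak would make a large improvement look small.

I will run replicates under each additive and flush thoroughly at the changeover. The pH difference will move the peaks, so the acquisition windows must be wide. For each compound, I will divide the mean area in fluoride by the mean area in formic acid.

Those ratios settle the choice, with the strongly affected compounds getting the deciding vote. The perfluorinated acids will probably move by only a few tens of percent, whatever fluoride's reputation in negative mode. They can run as [M−H]− alongside the positive sartan transitions. I do need my own ratios, since tenfold is a planning figure with a narrow basis and may not hold for every sartan.

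Then I will dilute the standards until each weaker transition has a signal-to-noise ratio of 10, to see whether larger peaks really bring lower limits.

Last, I will spike control leaf extract and calculate 100 × (spiked extract area − unspiked extract area) / solvent standard area. I want 80–120%. Outside that range I will revisit cleanup or dilution, and either way I will keep the labeled standards, because a stronger solvent response does not rule out suppression by lettuce.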